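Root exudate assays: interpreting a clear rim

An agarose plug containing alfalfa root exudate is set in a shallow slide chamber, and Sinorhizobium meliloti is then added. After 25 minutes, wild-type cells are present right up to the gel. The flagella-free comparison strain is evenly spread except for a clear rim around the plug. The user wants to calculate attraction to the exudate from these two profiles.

Use swimmers as the baseline. The rim is probably stagnant liquid left undisplaced during loading, which swimmers cross in seconds and non-swimmers may need hours to enter. It does not establish repulsion, and dividing by its near-zero counts exaggerates attraction. Image wild type around a buffer-only plug at the same time point, measure distance from the gel itself, scale each profile to its distant plateau, and divide exudate by buffer. This explanation remains unproven, so confirm that non-swimmers and cell-sized beads leave an immediate rim even without exudate.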